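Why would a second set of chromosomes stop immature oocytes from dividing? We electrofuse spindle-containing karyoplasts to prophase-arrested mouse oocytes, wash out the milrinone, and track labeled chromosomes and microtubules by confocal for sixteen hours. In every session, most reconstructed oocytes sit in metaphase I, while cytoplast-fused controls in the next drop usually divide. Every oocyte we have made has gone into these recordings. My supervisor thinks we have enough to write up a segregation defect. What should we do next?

Put half of your reconstructed oocytes and half of your controls in the incubator, and let them mature without being filmed. Reconstruction may leave oocytes less able to withstand the confocal. If so, the controls in the next drop could look fine while imaging produces the arrest night after night.

Make this split within each batch, keeping labels, electrofusion, medium and washout time alike. At sixteen hours, count polar bodies in every group. Prepare spreads as well, since an oocyte can extrude a polar body without segregating its chromosomes.

Take the control fraction dividing minus the reconstructed fraction, once for the confocal and once for the incubator. The difference between those two gaps estimates how much depends on imaging. Its standard error is approximately √[Σ p(1−p)/n], summed over the four groups, with p the fraction dividing and n the number of oocytes. Look for agreement among batches.

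A gap in the incubator is the defect you can write up. If its confidence interval excludes any meaningful deficit, report an imaging-dependent arrest and test whether gentler exposure restores division. Light damage to the extra labeled chromatin is a possible but unproven cause. An unlit dish on the stage will help distinguish illumination from chamber problems.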